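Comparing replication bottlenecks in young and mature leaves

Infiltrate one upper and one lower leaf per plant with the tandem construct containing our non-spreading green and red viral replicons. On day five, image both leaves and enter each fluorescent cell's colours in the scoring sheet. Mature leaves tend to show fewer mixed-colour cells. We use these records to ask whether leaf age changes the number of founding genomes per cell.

1. Split each leaf's records into green-only (G), red-only (R) and mixed (B). Fewer mixed cells could mean either fewer founders or greater colour skew, because tandem delivery does not guarantee equal founding.

2. Estimate the Poisson means separately, ln(1 + B/R) for green and ln(1 + B/G) for red. Forcing them to be equal can cut their total roughly in half.

3. Add them for the founder number, and divide green's mean by that total for its share.

4. Compare both quantities between ages, bootstrapping plants, so that shifting shares are not mistaken for a tighter bottleneck.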